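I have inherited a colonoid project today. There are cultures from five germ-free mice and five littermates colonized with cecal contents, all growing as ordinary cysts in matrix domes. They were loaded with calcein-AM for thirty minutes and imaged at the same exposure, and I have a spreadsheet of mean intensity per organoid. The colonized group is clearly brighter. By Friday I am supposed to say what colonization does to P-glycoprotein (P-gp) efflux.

My reflex is to equate more dye with less pumping, but calcein-AM only lights up once esterases cleave it. Colonization can strongly induce intestinal carboxylesterases along with P-gp, so these cultures could be brighter while pumping more. Ordinary cysts are also apical-in, which leaves exported substrate in the lumen, inside the outline that was measured. This spreadsheet cannot even give me the direction of a P-gp change.

An inhibitor control may not rescue it. With rate constants h for hydrolysis, p for pumping and d for passive escape, a simple model gives an inhibited-to-vehicle ratio of 1 + p/(h + d). Faster cleavage would still pass for weaker efflux.

I therefore need a new measurement.

1. I will check esterase and P-gp expression at the current passage, since differences in the mouse may fade in culture. I will also measure initial calcein-AM hydrolysis per unit protein in lysates. That can reveal confounding, but I must not simply divide the intensities by it.
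2. I will stain for P-gp and an apical marker, grow monolayers on permeable inserts, and confirm an intact barrier in both groups.
3. I will follow digoxin, which needs no activation, across the monolayers in each direction, with and without tariquidar. Cyclosporine A would be less selective.
4. I will calculate permeability as the linear transport rate divided by the product of membrane area and starting donor concentration. Basolateral-to-apical permeability over apical-to-basolateral permeability gives the efflux ratio, which tariquidar should push toward one.
5. I will compare inhibitor-sensitive efflux with each mouse kept separate, and investigate any disagreement with apical P-gp staining before concluding.

For Friday I can write, "Colonoids from colonized mice were brighter, but this measurement cannot separate hydrolysis from efflux." I will not say that it suggests reduced P-gp activity. Esterase induction is itself an unproven explanation, so the lysates come first.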